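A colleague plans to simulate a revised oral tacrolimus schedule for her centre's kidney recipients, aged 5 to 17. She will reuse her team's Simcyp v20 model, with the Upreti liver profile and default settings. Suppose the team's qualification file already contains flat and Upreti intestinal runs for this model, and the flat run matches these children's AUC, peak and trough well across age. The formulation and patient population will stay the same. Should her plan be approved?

**Review:** An unexamined default would deserve a query here. In this software version, choosing Upreti for the liver keeps gut CYP3A4 at the adult level, a pairing that overpredicts oral tacrolimus exposure about twofold in paediatric kidney recipients. The usual starting point is to give the gut the Upreti parameters too. That takes away most of the AUC bias, with peaks still high and troughs somewhat low.

However, results are not the same in every lab, which is why modellers should compare the two gut settings with their own children's data while holding the liver fixed. Her file contains exactly that comparison. It covers all three exposure measures across the age range, and it supports the flat curve in the model and population she will use.

She therefore has no overprediction to correct. Adding the Upreti gut curve would lower predictions that already agree with observations, and repeating the comparison would tell her nothing new.

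I would approve the plan. She should record the flat gut setting in her methods and simulate the new schedule.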